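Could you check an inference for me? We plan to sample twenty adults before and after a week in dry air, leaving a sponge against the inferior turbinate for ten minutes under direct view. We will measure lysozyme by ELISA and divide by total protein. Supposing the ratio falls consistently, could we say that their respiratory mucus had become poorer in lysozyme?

You are letting the position of a collector vouch for the origin of its contents. That can mislead when the tissue of interest is scattered among other secreting tissue, whose protein swells the denominator. It is probably why a sponge in the olfactory cleft recovers much less Bowman's gland marker per unit protein than a small head-down lavage does.

For that to happen, though, the wanted tissue has to be a minority source at the collection site. The inferior turbinate is covered in respiratory mucosa, and respiratory mucus is exactly what you want.

So use the sponges as planned, and compare each person's two ratios. A consistent fall would mean that lysozyme made up a smaller share of the protein in their respiratory mucus after that week.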